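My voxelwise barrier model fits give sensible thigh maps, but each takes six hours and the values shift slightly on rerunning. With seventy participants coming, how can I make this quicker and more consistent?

I would replace the iterative fit with a dictionary search, which should take seconds to minutes and give identical answers every time. Your shifts most likely come from random starting points settling at different places in a shallow minimum, where size and permeability trade off.

- Fix D0 to a fraction of axial diffusivity at times above 50 ms, since the full value tends to shrink diameters and inflate permeability. Expect about 0.9 in healthy thighs, but calibrate it from free fits to your own region-averaged curves. Radial diffusivity divided by D0 then depends only on tau and zeta, so one dictionary serves everyone scanned with the same timings.
- Calculate the curves once, on a grid of about 200 by 200 values, with tau spaced logarithmically. Keep your zeta bounds, but narrow tau around the regional fits (roughly 350 to 750 ms for healthy legs at diffusion times of 30 to 700 ms). This steadies the maps, but permeability then mostly reflects D0 and those bounds, so don't interpret it physiologically.
- Match each voxel by least squares, using matrix operations on a few thousand voxels at a time. Don't rescale the curves to unit length, because their amplitude carries information.
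- Fit only within a muscle mask, eroded by one voxel to avoid fat and fascia, and save maps of the residuals and of voxels at the grid limits.

Validate this on two or three datasets you have already fitted. Muscle medians should agree closely under the same D0 assumption and bounds, and doubling the grid density should barely change them. If diameters differ while the residuals are nearly identical, those voxels are poorly constrained, and a repeatable answer won't make them more accurate. If reruns still vary, look for random sampling in the registration or eddy current correction.

If you would rather keep your optimiser, start each voxel from its muscle's average fit, fix any random seeds and run participants in parallel. If you only need one value per muscle, simply fit its average curve, which is fast and less sensitive to noise. Whichever you choose, freeze the settings and software versions before starting the seventy.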